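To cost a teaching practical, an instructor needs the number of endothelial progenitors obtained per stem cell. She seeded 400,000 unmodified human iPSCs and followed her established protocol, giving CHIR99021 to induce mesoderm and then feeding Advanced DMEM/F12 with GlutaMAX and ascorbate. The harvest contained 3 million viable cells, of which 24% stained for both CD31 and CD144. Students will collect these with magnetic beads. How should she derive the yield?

Each harvest mixes converted and unconverted cells. With N viable cells and a double-positive fraction f, progenitors number N × f. Dividing by S cells seeded gives yield = Nf/S.

When inducible ETV2 alone drives conversion, Advanced DMEM/F12 depresses f, and dense cultures in plain, insulin-free DMEM/F12 are preferable. These cells, however, are unmodified and reach mesoderm through CHIR99021, so that concern gives no reason to change her protocol. The ordinary calculation stands: 3,000,000 × 0.24 ÷ 400,000 = 1.8 progenitors per input cell, before losses on the beads.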